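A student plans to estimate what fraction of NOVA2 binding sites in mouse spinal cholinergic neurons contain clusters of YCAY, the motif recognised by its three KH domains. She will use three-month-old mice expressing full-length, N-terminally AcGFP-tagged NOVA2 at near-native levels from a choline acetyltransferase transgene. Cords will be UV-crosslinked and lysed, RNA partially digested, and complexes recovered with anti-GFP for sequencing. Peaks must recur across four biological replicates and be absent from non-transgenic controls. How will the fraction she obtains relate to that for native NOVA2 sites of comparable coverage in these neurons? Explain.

What produces a read here is an RNA fragment covalently joined to something the GFP antibody recovers. That should mostly mean RNA touching tagged NOVA2 in cholinergic cells at the moment of irradiation. RNA from neighbouring cells could meet the protein after lysis, but it would not be crosslinked to it and should be lost in the usual stringent washes. If there were no specific binding, I would expect scattered fragments of abundant RNAs, also present in non-transgenic cords, with YCAY near chance frequency. Her filters should remove most of that.

I next wonder whether AcGFP could change which sequences NOVA2 chooses. To move the fraction appreciably, it would have to create or abolish a substantial class of sites according to their motif content. Yet YCAY recognition comes from local contacts within the KH domains, all three of which are intact. AcGFP is monomeric and is not an RNA-binding protein, so an N-terminal fusion might slightly alter affinity or a partner interaction, but is unlikely to rewrite specificity. Near-native expression also gives little reason to expect much spillover onto weak sites.

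I also consider that UV crosslinking favours uridines, so read depth reflects photochemistry as well as occupancy. However, YCAY clusters are pyrimidine-rich and commonly contain UCAU, and the same preference would apply to native NOVA2. Comparing sites of similar coverage also largely accounts for the tendency of four-replicate peaks to be the stronger, more motif-rich ones.

I therefore expect her fraction to approximate that for native NOVA2 sites of comparable coverage in these neurons, with no substantial shift in either direction and no correction needed for the tag. She should fix the cluster definition and window beforehand, and report the frequency in matched unbound regions of the same transcripts, since YCAY occurs by chance roughly once every 64 nucleotides.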